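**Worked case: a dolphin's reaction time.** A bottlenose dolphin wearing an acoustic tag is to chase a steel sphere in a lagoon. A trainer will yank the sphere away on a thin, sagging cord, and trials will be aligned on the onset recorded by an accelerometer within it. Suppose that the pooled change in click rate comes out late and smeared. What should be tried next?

The alignment assumes that the stimulus becomes perceptible as soon as the equipment moves. Wherever a linkage has play in it, some movement is spent taking up that play. This adds dead time to the apparent response, and blurs it if the amount varies.

In this rig, the cord must lose its sag and the sphere swing round to face the pull. Both shake the sensor while probably giving the dolphin little to hear. With porpoises the lead can be about 100 ms. Here it is only a suspicion, but it could make a prompt animal seem slow and erratic. Integrating the acceleration is no dependable cure, because tilting mixes gravity into it.

The next step is to realign the existing trials on the dolphin's echoes. Filter the audio to the band of its clicks and build an echogram. Select trials in which target range falls and then sharply rises, and put zero at the point of that V, retaining the accelerometer as a measure of pull strength. For each trial, measure the gap from sensor onset to apex, and check whether the echo's level and slope hold steady within it. If dead time was responsible, the realigned response should be earlier and, where the gaps differ, tighter.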